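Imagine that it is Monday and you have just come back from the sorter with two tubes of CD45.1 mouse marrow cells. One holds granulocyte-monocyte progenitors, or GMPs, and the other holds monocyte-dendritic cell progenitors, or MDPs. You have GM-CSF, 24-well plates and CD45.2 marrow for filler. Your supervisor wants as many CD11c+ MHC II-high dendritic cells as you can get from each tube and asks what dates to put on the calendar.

You should give two dates, and they are well apart. The MDPs will be ready next Monday, around day 7. For the GMPs, pencil in days 16 to 21, because their dendritic cells peak after the second week.

You might expect a committed progenitor to finish quickly. But GMPs appear to travel through Ly6C+ GMPs, monocyte progenitors and MHC II-intermediate precursors first, and the delay seems built in. More cells won't remove it, and extra GM-CSF reportedly won't either. The familiar harvest at days 6 to 9 comes one to two weeks too soon, so don't throw out a GMP plate that looks unpromising next Monday.

At the bench, put 500 to 1,000 progenitors in each well with 50,000 filler cells. Every three or four days, swap half the medium for fresh GM-CSF medium, and be ready to continue for 21 days. If you can, give up replicate wells on days 7, 14, 17 and 21. Multiply the live count by the donor fraction, and then by the fraction of donor cells that are dendritic cells. The largest product picks your day. A percentage alone can fool you, since it can climb in a shrinking culture.

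When that day comes, just pipette gently, taking the floating and loose cells and leaving the stuck macrophages. Sort for live, CD45.1+, CD11c+, MHC II-high cells, keeping out the macrophage-like and MHC II-intermediate ones.

Then look at CD32b, having made sure your CD16/32 block doesn't hide it. Your late GMP product should be mostly positive and your early MDP product mostly negative. That doesn't prove ancestry, because MDP-derived cells turn positive by day 21 too. Your two harvests differ in age as well as origin.

Finally, these dates come from a single laboratory, so trust your own counts. They may not carry over to FLT3 ligand, added IL-4 or human cells.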